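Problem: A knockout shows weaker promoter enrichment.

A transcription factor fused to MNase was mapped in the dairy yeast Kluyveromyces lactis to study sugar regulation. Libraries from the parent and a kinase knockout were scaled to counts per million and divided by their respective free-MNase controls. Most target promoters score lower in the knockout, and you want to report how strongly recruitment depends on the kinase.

Reporting lost recruitment now could blame the factor for a change in the control. If the knockout doubles scaled free-MNase signal at promoters, unchanged binding appears halved.

Blot for both enzymes and superimpose the control tracks. When the strains differ, switch denominators to transcription end sites, which must be open, unbound and not selectively altered. For every gene, take log2 of the 500 bp upstream count over the 500 bp end-centered count from the same library, then compare strains. Plot free MNase's own ratios alongside, without dividing or subtracting. They should remain low in both backgrounds.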